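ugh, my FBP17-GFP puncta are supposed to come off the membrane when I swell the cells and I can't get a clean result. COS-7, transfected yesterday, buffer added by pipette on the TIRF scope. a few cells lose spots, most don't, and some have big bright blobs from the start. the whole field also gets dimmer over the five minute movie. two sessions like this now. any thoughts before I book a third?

My best bet is too much FBP17. At high levels it forms stable tubules and aggregates that barely respond to tension, which would explain both the blobs and the stubborn cells. Use a quarter of the DNA, topped up with empty vector, and image at 12 to 16 hours. Choose dim cells with small puncta that visibly turn over.

Next is uneven swelling, since a small pipetted addition mixes poorly. Add an equal volume of warm water containing calcium and magnesium for about 150 mOsm, or exchange three dish volumes of half-strength buffer. Image every 3 to 5 seconds, with a minute of baseline, and watch the first two minutes, before cells compensate.

The dimming is probably bleaching or focus drift, though swelling also dilutes cytosolic GFP. Lower the laser, use focus lock and measure puncta against nearby background.

Start the next session with an isotonic mock addition. Steady fading means bleaching, while a sudden drop suggests focus. Then swell a fresh dish and restore isotonic buffer, since real tension-sensitive puncta should return. Check swelling on a tissue culture scope before you book, and see whether the responders in your existing movies were the dimmest cells.

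If dim, visibly swollen cells still hold their spots, try 100 and then 70 mOsm, since some cells can buffer half-strength medium with little rise in tension. Evidence on that is mixed and it may not apply to COS-7, so check for the mildest dose that clears puncta reversibly. Failing that, move to a weak promoter or a low-expressing stable line.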